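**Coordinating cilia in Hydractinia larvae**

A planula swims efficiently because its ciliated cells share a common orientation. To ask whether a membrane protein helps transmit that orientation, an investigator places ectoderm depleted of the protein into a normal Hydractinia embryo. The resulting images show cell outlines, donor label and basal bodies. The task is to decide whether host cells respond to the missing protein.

Reorientation alone cannot answer this question. In the related Clytia, an imperfectly incorporated graft can organise distant cells radially, as an aboral pole, without knockdown. Begin therefore with three-dimensional actin images, keeping basal bodies hidden. Retain only level grafts lacking rosettes and rings of elongated cells, and compare them with equally screened controls.

Next, inspect each side. Depleting Clytia core polarity proteins leaves oral and lateral neighbours aligned but reverses aboral ones, unless a Wnt3 source lies close. These patterns are provisional, so check them in Hydractinia using flat mosaics made by blastomere injection.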